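A pain researcher would naturally expect a drug to act alike whether injected awake or asleep. But a drug that activates engineered spinal astrocytes makes male rats touch-sensitive when given awake, and may not under anesthesia. Sensory input is probably a necessary partner. Remove an accompanying condition, and a real effect can vanish from view.

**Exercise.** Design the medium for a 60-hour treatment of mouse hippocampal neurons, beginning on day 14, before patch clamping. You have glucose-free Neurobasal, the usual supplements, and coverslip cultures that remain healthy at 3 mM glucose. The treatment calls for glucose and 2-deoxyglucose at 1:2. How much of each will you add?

**Solution.** Health at 3 mM is like the anesthetized rat's normal response: it is judged with the partner missing. Here that partner is 2-deoxyglucose, which makes a modest glucose supply matter. Assuming that 3/6 mM is safe risks losing neurons and recording from unrepresentative survivors.

The analogy gives no dose. It happens that, in these cultures, lowering both sugars in proportion raises death by 48 hours, even with less inhibitor present. No firm cutoff is known.

Add 10 mM glucose and 20 mM 2-deoxyglucose, which can preserve normal survival for four days. Replace the inhibitor with mannitol in controls. Before patching, check in separate preparations that the fraction of propidium iodide-positive nuclei matches controls through 72 hours. Should it be higher, increase glucose instead of diluting the medium.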